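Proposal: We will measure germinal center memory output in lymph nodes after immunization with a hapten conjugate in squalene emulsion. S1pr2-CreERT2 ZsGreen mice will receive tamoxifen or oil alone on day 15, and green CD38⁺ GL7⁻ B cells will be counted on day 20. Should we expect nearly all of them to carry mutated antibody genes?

Review: Spontaneous reporter activation is the obvious concern, but your oil group will reveal it. I am less comfortable with assigning ancestry from one driver, because a gene that is selective in one setting may be shared in another. Atoh1-CreERT2 marks touch-sensing Merkel cells in skin, for instance, yet in the mouth it can label mostly other cells.

Here, activated B cells could take the label and bypass the germinal center. I would suspect an inflated count with many unmutated cells, which you might misread as weak hypermutation.

With protein in alum, roughly half of S1pr2-labeled memory can be germinal center-independent, even with tamoxifen on day 15 or 21. Not every laboratory agrees, and your formulation differs, so please test it. Hapten binding cannot establish origin, and requiring class switching loses genuine cells.

Cross in the Vav-tTA/tetO-H2B-mCherry division reporter and give doxycycline on days 12–18. Sort green memory into mCherry-high and mCherry-low fractions against follicular and germinal center references, and sequence both. Report the low fraction as predominantly germinal center-derived, provided it proves more mutated.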